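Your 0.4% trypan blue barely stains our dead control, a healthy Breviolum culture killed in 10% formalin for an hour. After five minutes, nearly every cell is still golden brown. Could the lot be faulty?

The lot is probably fine, and I would suspect the control first. Symbiodiniaceae fixed alive in 10% formalin can still keep trypan blue out during a brief stain, while those that died beforehand take it up. Golden brown is therefore what I would expect from your healthy culture. Their pigment also masks weak staining.

1. Make a new control by heating unfixed culture at 60 °C for 15 minutes. Cool it, mix 1:1 with the dye, and read at five and fifteen minutes beside untreated cells. If the heated cells stain, the formalin control was the problem.
2. Test the dye at the same time on baker's yeast boiled for five minutes. These cells should turn clearly blue. If they do not, try another bottle and send us the lot number.
3. If the yeast stain but the heated algae do not, check for blue precipitate, since seawater can bring the dye out of solution. Resuspend the algae in PBS just before staining, and view at 400× in brightfield with the condenser diaphragm fairly open. Positive cells may look murky blue-green.

If the distinction remains poor, use SYTOX Green on unfixed cells at about 1 µM for 15 minutes in the dark, with blue excitation and the same heated control.

This also means you may be able to fix experimental samples and score them later with trypan blue as alive or dead at fixation. That is not widely validated, so first fix healthy cells, heat-killed cells and a known mixture, and check that they read correctly after your usual storage time.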